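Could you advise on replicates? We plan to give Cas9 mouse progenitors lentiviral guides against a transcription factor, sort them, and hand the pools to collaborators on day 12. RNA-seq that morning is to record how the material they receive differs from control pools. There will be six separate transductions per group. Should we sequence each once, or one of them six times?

Your samples come long after the trigger, and a response can rise and subside in such a gap. In browning bacterial cultures, for instance, a pigment's precursor can be nearly gone by the time the flask is dark. Edited pools can likewise show a signature on days 3–5 and lose it by day 7, possibly through overgrowth by functional cells or compensation. Labs' results are mixed, so anyone listing a factor's targets should check around day 4 before trusting a late null.

You, however, are describing what you hand over. If a response has faded by then, its absence is a true property of that material, and earlier samples couldn't change the answer.

Keep day 12, and sequence each transduction once, since that captures variation between pools. Process the controls alongside them, and report the result as the pools' state at handover.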